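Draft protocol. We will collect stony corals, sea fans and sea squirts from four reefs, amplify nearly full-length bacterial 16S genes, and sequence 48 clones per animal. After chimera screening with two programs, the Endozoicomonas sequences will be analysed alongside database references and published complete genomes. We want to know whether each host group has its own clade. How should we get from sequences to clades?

Comments. Chimeras are the usual fear with clone libraries, but the double screen addresses them.

Consider instead what a tip on the tree represents. Each clone captures one copy of a gene that a cell carries several times. Wherever such copies have diverged, a tree can sort them by version, so that one organism turns up on several branches. If your sea fan libraries happen to favour one version and your coral libraries another, a shared symbiont will look like two specialists. Mixed versions could also scatter a real specialist. High bootstrap values would reveal neither error.

Endozoicomonas can carry such divergent 16S copies, and roughly a third of sequences may lie outside the dominant type. Even within one type, inference methods can disagree on about two-thirds of splits. Write the analysis as follows.

1. Align clones and references of at least 1,400 bases with the individual genome copies. Find blocks that separate copies within a strain and recur across strains.
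2. Use those blocks to type every sequence, references included. Set ambiguous ones aside.
3. Keep the type best represented among references, count losses per host, and analyse any other abundant type separately.
4. Realign with Hahella and Zooshikella as outgroups. Infer likelihood and parsimony trees with 1,000 bootstraps each, and a Bayesian tree checked for convergence.
5. Claim host specificity only for clades retained in the strict consensus of all three.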